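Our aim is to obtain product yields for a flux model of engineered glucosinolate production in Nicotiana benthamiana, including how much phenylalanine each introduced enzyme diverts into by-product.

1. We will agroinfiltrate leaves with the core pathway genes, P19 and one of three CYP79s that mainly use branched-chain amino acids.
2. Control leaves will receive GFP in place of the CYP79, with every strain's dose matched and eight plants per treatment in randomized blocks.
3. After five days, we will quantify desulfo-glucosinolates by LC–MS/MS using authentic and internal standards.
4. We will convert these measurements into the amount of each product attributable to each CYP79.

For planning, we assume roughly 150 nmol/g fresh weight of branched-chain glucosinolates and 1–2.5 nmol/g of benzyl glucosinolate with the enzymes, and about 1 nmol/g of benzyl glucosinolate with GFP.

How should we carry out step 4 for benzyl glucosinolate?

The GFP background is about 1 nmol/g, which is between 40 percent and all of the benzyl glucosinolate expected with a CYP79. Whatever I assume about that background will largely determine the answer.

My first instinct is to subtract the GFP value within each block. Matched strain doses remove unequal inoculum as an explanation, randomization handles position, and the standards should make the concentrations trustworthy. Eight plants will reduce the noise. But subtraction also requires the background to stay the same when a CYP79 is added, and none of those features establishes that.

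The background presumably comes from the plant's own phenylacetaldoxime, or a related intermediate, entering the introduced pathway. In GFP leaves it has that pathway almost to itself. In CYP79 leaves it shares the enzymes and sulfur donors with roughly 150 times as much branched-chain material. If capacity is ample, little changes. If it is limiting, I would expect less of the endogenous precursor to become glucosinolate.

Suppose competition halves that conversion. A leaf containing 1 nmol/g would then owe half to the CYP79, although subtraction would assign it nothing. I cannot tell whether competition is that strong, but I am confident these measurements cannot distinguish the two cases. The error is trivial for the overall product balance, yet large for phenylalanine diversion, which is an explicit aim.

An inactive CYP79 would not settle it, because it creates no competing flux. Nor would labelled phenylalanine, since both routes use it. Labelled phenylacetaldoxime enters after the CYP79 step, so it can report how downstream conversion changes.

I would therefore feed a trace dose of labelled phenylacetaldoxime to parallel leaves of each treatment, and calculate its conversion to benzyl glucosinolate relative to GFP leaves. For step 4, I would multiply the GFP background by that ratio before subtracting it, carrying the uncertainty through and retaining estimates that overlap zero. A ratio near one would justify ordinary subtraction. Because this still assumes unchanged endogenous oxime production, I would also run the model with the enzyme's share ranging from zero to the whole measured amount.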